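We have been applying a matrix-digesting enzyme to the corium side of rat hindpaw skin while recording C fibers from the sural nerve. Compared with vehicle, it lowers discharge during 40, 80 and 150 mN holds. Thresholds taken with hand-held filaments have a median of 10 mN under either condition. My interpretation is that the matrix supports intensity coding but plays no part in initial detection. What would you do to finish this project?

A filament threshold tells you only that the true value lies between the last filament that failed and the first that worked. That bracket commonly spans a factor of about two, and application by hand blurs it further. Your enzyme could have impaired detection considerably while both medians stayed at 10 mN.

I would therefore repeat the comparison with a smoothly increasing load under force feedback. Position the tip where the fiber is most excitable and try 10 mN per second up to 100 mN. After piloting, give enzyme and vehicle preparations an identical ramp with an identical tip. The transducer reading at the first evoked action potential is your threshold, and fibers that stay quiet count as exceeding the ceiling.

Decide beforehand how large a change would matter, and conclude that detection is spared only if the confidence interval excludes it. Also extend your holds down to 2 mN, because a raised threshold should leave fewer fibers answering the weakest ones.

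The case for ramps outperforming filaments is still indirect. Measuring each new fiber both ways would test it in your preparation.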